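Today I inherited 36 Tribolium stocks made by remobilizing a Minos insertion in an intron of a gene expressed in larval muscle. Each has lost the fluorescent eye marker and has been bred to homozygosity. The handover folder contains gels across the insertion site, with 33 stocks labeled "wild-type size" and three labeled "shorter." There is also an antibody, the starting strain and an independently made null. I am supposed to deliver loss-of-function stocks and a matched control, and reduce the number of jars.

I could empty 33 jars today, but what do those gels tell me? They show only that the primers are about the usual distance apart. A small lesion deep in an intron would be invisible, and a stock with the element gone and every exon intact could still lack protein. I cannot discard those stocks or name one as the control yet.

I will start by making sure that the antibody labels wild-type muscle and that the signal is lost in the null. If it fails that test, I will have to rely on PCR and accept some missed alleles.

The essential job is to stain all 36, with wild-type and null larvae processed in each session. I will avoid saturation and record S, the mean muscle intensity less the background in that image. Each stock gets a score of (S_stock − S_null)/(S_wildtype − S_null), and the scatter among wild-type larvae sets my threshold. Stocks that repeatedly score low stay. Those with normal staining and no other hint of damage can go, apart from a few with normal phenotypes to serve as controls.

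Next I will cross each candidate to the null and compare staining and measurable phenotypes with the matching heterozygotes. Failure to complement points to this gene, and I will seek rescue with a cDNA transgene.

After that I will sequence the full locus, introns and all, alongside the starting strain and a verified precise excision, so that old polymorphisms do not fool me. If I find only a tiny noncoding change, I will look at its conservation in related beetles and keep the confirmed allele either way. That would not prove the change causal or exclude a hidden rearrangement.

The basis for this concern is a lone fruit fly allele, so my stains will be the test in beetles. They could overlook inactive protein or isoforms without the epitope, and a blank stain could mean a strong hypomorph. I will repeat any important finding with the independent null.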